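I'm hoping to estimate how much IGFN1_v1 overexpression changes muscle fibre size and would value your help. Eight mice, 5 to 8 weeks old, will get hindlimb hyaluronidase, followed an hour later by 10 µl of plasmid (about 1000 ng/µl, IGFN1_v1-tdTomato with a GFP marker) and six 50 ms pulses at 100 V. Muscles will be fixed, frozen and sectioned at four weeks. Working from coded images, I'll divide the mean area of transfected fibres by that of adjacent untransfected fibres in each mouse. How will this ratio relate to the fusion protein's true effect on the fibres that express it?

From a fibre's point of view, the procedure is a short insult followed by a long recovery. Hyaluronidase loosens its surrounding matrix, the pulses briefly open its membrane, and plasmid enters along with some calcium. Most fibres reseal within minutes, while some are damaged and regenerate. Inflammation subsides over the next week or two, and the plasmid persists in the non-dividing nuclei. At four weeks, an expressing fibre has therefore spent most of the experiment growing with the fusion protein present.

The main concern is that DNA uptake and marker expression could alter size independently of IGFN1_v1. To mislead, that burden would need to persist and be comparable to the effect being measured. Adjacent fibres experienced the same enzyme and almost the same field, and ordinary fluorescent protein expression generally has little effect on fibre area. Any residual difference is likely to be a few per cent, as a rough estimate. Regenerated fibres could be smaller, but their central nuclei make it possible to check whether they are concentrated in the transfected group.

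A second concern is that the fibres taking up plasmid were different beforehand, since permeabilisation depends partly on diameter. However, hyaluronidase and repeated long pulses allow uptake across a broad range of sizes, and local access to DNA strongly influences which fibres are labelled. Comparing neighbours also limits regional differences in fibre type, while fixation shrinkage should largely cancel. This selection could blur a subtle effect but is unlikely to create or hide a large one.

The ratio should therefore approximate the fusion protein's true effect on expressing fibres, with 1 indicating no change and 1.2 indicating roughly 20% greater area. Transfected fibres should be confirmed by tdTomato, and the eight ratios summarised with their interval. A shift of only about 5 to 10% would need a marker-only comparison before being attributed to the protein.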